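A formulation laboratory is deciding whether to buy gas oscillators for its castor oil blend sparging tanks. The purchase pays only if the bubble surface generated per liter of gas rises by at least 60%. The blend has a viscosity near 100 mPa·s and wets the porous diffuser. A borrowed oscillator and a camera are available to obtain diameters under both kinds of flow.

For similarly shaped size distributions, surface per liter scales inversely with diameter. The true gain is therefore S/O, the original steady diameter divided by the oscillatory one.

Oscillation leaves subsequent steady bubbles at P = (1 − c)S, with c roughly 0.25–0.45, for half an hour or perhaps until drying. Alternating modes then yields P/O = (1 − c)S/O. A true doubling would appear as 1.1–1.5, wrongly ruling out the purchase.

Hence, start with a clean, dry diffuser, finish measuring S before any oscillation, and then measure O at matched outlet flow. Because c is poorly established, check it by measuring P last.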